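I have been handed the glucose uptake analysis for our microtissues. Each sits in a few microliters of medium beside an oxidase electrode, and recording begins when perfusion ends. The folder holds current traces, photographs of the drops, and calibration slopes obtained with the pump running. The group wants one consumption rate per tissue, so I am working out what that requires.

These currents arise in two stages: the enzyme consumes glucose and releases hydrogen peroxide, and then the electrode oxidizes that peroxide. Perfusion normally carries off the excess. In still liquid it may linger for hours, so simply applying our slopes could make hungry tissue look idle.

First I need to learn whether our rig suffers from this, since some barely do. I'll request matching runs with enzyme-free coated electrodes and empty drops, calibrated at both ends. Little peroxide and accurate blanks, evaporation aside, would let me use the slopes.

Otherwise I must track two amounts, glucose g and peroxide p: dg/dt = −kg and dp/dt = kE·g − kP·p. I'll measure clearance, kP, in a stationary peroxide solution. Using the photographs, I'll scale background-subtracted current by V/V0, the remaining volume fraction, and fit a·exp(−kP·t) + c·exp(−kt) across several hours. For a thin coating, the enzyme constant kE is about slope/(Faraday's constant × V0). Tissue consumption is then (k − kE)·g.

I'm assuming uniform mixing, linear response, and first-order uptake. Validation is thin, so I'll also assay collected drops.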